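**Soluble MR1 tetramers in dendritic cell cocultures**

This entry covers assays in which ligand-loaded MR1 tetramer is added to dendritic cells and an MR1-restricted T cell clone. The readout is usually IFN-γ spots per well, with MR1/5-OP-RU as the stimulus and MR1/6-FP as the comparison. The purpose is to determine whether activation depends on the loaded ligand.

1. Test 6-FP at every agonist dose with dendritic cells present, because tetramer that is silent when plate-bound can stimulate here at high concentrations.
2. Define background using both cell types without tetramer, since 6-FP wells may contain a response.
3. Plot the whole control curve and check its top end. An upturn has been described for just one clone, so yours needs measuring.
4. Select a dose giving clear, submaximal 5-OP-RU activation with 6-FP at background, so that the signal can be credited to the ligand.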